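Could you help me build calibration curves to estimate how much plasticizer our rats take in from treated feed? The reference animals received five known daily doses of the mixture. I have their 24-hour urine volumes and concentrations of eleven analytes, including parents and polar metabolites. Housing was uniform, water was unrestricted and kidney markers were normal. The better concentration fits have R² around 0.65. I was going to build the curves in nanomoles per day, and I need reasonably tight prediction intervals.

Choose each curve's input first, because converting everything to nanomoles per day could widen most of your intervals. With uniform housing and full-day urine, little dilution may remain to remove. Volume adds collection error, while differences in absorption, metabolism and recovery persist. Parents are likely to suffer, and polar metabolites may gain a few hundredths in R² or get worse. Those expectations rest on limited evidence, so proceed as follows.

1. Plot volume against dose. A trend means conversion would also change the calibration signal.
2. For each analyte's detected values, centre log concentration and log volume on their dose-group means. Regress the former on the latter. Conversion reduces log-scale scatter only with a slope below −0.5.
3. Fit concentration and concentration × volume against dose in identical animals. Bootstrap rats within groups for an interval on the R² difference, and retain concentration unless amount clearly wins.
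4. Confirm that neighbouring doses separate, since a flattened curve cannot resolve intake.
5. Invert the chosen curves within their responsive range, carrying the remaining scatter into your prediction intervals.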